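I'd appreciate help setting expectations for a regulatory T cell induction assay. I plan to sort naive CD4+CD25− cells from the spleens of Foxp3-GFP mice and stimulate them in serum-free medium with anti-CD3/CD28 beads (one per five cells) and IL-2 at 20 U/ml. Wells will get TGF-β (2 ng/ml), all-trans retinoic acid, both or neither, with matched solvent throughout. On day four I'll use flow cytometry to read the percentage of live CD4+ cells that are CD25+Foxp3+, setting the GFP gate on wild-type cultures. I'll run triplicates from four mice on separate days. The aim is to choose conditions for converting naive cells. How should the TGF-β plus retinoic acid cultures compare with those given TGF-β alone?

Let's work from the signals each well receives. Receptor stimulation and IL-2 activate the cells, and TGF-β switches on Foxp3. Retinoic acid supports that TGF-β-driven induction and dampens the effector cytokines that oppose it. Because the medium is serum-free, we have little background retinoid or TGF-β, so the added compounds have room to show their effects.

We should ask whether the percentage could rise just because retinoic acid holds back the Foxp3-negative cells. Suppose, for illustration, that we go from 40% to 65% positive. With no extra positive cells, the negative population would have to shrink to about a third of its size in the TGF-β wells, while the positives were spared. At the usual 10–100 nM, with IL-2 present, such strong selectivity is unlikely. Some restraint of growth may contribute, but retinoic acid also promotes Foxp3 induction itself. Counting beads in the same samples would give us the yield.

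We might also wonder about Foxp3-positive cells that come through a CD25-negative sort. They would be a few percent at most, equal across conditions, and removable by gating out GFP during sorting. They would need a very large growth advantage to account for the difference over four days, so they should not change the ranking.

We therefore expect TGF-β plus retinoic acid to give a clearly higher CD25+Foxp3+ percentage than TGF-β alone. As rough estimates, we might see 30–60% with TGF-β and 50–85% with both, with a smaller gap if TGF-β alone already works very well. Retinoic acid alone and the wells with neither should stay at a few percent or less. The combination is the condition we would expect to choose for conversion.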